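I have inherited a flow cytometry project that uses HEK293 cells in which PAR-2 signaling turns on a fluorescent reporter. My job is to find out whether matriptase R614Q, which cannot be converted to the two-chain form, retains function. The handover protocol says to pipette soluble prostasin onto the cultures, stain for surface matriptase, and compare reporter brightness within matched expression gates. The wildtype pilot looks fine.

The prostasin in this protocol has no membrane anchor, and my mutant is a locked zymogen. That pairing can read negative while wildtype responds, however carefully I gate. With anchored prostasin, R614Q should approach wildtype, possibly because it needs its partner in the same membrane. I will therefore coexpress full-length, active prostasin, hold HAI-1 steady, and scale fluorescence to no-matriptase cells given the same prostasin construct. Inactive S238A prostasin and S805A matriptase will define background. The evidence comes from other readouts, so I'll run both delivery formats together on our cytometer.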